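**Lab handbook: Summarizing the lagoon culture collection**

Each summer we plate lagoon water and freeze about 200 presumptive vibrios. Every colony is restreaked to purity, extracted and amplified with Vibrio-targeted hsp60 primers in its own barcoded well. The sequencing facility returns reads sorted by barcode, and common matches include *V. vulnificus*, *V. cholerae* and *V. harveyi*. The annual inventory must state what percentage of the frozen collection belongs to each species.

Count the isolates assigned to each species and report ordinary percentages.

When a mixed community is amplified in one tube, hsp60 read shares can overstate *V. vulnificus* and *V. cholerae*, possibly through their two gene copies and primer affinity. Here each barcode belongs to one purified isolate. The reads only supply its name, and it counts once however well it amplifies, so no efficiency correction is needed.

1. **Inspect the controls.** The blank should have negligible Vibrio reads, and a known strain should receive the right name. Failures point to contamination or a plate mix-up.

2. **Filter by quality and identify each barcode's main sequences.** Rare variants are often sequencing errors or stray reads and should not determine the name.

3. **Compare those sequences with genome-derived references.** Include related genera so that a *Photobacterium* isolate is not forced into Vibrio. Include both hsp60 copies where present, since two different sequences can come from one pure culture.

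4. **Assign one species per isolate.** If a well strongly supports two species, restreak and repeat it, because the culture may be mixed. Leave ambiguous matches unresolved.

5. **Repeat failed wells.** Dropping them could remove poorly amplifying species from the inventory. Try another marker if they fail again.

6. **Calculate the percentages.** Use 100 × isolates of the species / all isolates in the collection. List unresolved isolates and other genera separately so that the table sums to 100%. Sampling intervals are unnecessary because the whole collection was examined.

7. **Label the table as the composition of the collection.** Record the medium and incubation conditions, since these determine which lagoon organisms grew and were available to pick.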